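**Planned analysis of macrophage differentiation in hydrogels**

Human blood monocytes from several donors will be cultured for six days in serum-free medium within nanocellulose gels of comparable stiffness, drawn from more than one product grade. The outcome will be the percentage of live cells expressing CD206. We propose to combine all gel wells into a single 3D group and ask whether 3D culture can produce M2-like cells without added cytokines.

A quick pooled average would wrongly assign one effect to materials that behave differently. Phosphorylated gel induces CD206 in most cells, comparably to M-CSF plus IL-4 on plastic. Carboxylated and sulfated gels appear less active, and unmodified gel performs like untreated plastic.

We will therefore analyze each chemistry and lot separately, with phosphorylated gel as the primary candidate. Each will be compared, within donors, against plastic with and without cytokines. We will accept a preparation for cytokine-free use only if it yields enough live cells, clearly exceeds untreated plastic and approaches the cytokine control.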